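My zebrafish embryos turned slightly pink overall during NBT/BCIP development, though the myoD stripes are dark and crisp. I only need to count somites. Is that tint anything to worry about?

No, that tint is nothing to worry about. A faint pink cast is ordinary NBT/BCIP background, and with dark, crisp myoD stripes it won't affect your count. If the embryos are still developing, stop them now with a few PBST washes, postfix in 4% PFA for about 20 minutes, and store them in the dark.

If you want cleaner photographs, 10 to 20 minutes in methanol or ethanol usually takes out much of the pink. Rehydrate, clear in 70 to 80% glycerol, and count from the dorsal side, flat mounting if the stripes curve out of view around the yolk.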